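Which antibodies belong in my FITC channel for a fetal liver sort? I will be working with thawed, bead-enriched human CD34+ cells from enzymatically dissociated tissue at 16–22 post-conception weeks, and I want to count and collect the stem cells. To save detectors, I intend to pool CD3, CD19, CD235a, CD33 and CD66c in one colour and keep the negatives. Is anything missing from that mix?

The change that matters is to take CD33 and CD66c out. Each stains a large fraction of CD34+ cells in this material, so your gate would discard much of the population you enriched. Stem cells may be among the losses, although the markers could lie mainly on progenitors. Staining alone does not show that a cell is committed to the myeloid lineage. Read the ingredients of any commercial depletion cocktail too, since the same advice applies.

If you have a real need to exclude with either antibody, first find out what it would cost.

1. Fc-block one aliquot and stain it with titrated CD33 and CD66c in different colours, so you can tell which antibody would remove which cells. Add a viability dye, CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if you have room.
2. Place the thresholds using fluorescence-minus-one controls made from the fetal cells. The biggest peak may well be positive. Adult blood mononuclear cells can show you mature subsets, but they contain few granulocytes, the main CD66c-positive cells in blood.
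3. Select live singlets that are CD34+CD38−CD45RA−CD90+CD49f+ and display CD66c against CD33, donor by donor. If the staining is a smear, record intensity along with percent positive.
4. Work out the share of these cells lost to each exclusion. Read the combined loss straight from the plot, because the markers may be correlated. Use the clones you intend to sort with, as the positive fraction may vary by clone.
5. Budget for your rarest required gate, which may be the double negatives. Starting cells = desired events ÷ (gate frequency among CD34+ cells × viability × CD34 purity × recovery).

Accept an exclusion only when the loss is negligible, a second donor agrees, and a small trial depletion gives good recovery. For the sort you describe, drop both antibodies from the FITC pool and pick the cells by their stem cell markers.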